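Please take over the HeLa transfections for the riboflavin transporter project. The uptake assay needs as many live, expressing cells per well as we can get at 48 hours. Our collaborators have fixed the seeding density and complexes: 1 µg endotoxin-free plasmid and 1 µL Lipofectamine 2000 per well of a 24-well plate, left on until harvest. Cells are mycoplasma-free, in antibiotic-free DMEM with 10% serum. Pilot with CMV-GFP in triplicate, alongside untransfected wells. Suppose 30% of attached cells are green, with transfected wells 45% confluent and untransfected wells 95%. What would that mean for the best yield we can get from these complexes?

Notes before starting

Thirty percent of a 45% monolayer is about 13.5% of the well covered with green cells, or roughly 14% of the untransfected cell number if cell sizes are similar. It would be easy to report that as the limit, since the complexes are fixed. But percent green only measures delivery when transfected and untransfected cells survive and divide equally, and here half the expected population is missing.

Contamination, endotoxin and antibiotics are already excluded as causes. Riboflavin in DMEM adds green background and could hide dim cells, but it cannot explain the empty plastic. Lipid toxicity is possible over 48 hours, although 1 µL in serum is a modest dose for this well size. Confluence is a crude measure, yet the gap is far too large to be an estimation error.

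What remains is which cells went missing. Those taking up the most complex receive the most cytosolic DNA and the heaviest expression load, and either can cause arrest or apoptosis. The losses could therefore fall mainly on successfully transfected cells, while their untouched neighbours keep dividing and dilute the green fraction. At the extreme, if the whole deficit were would-be expressers, green coverage could have been about 63% instead of 13.5%. I wouldn't expect to recover all that, but even a quarter of the deficit would nearly double the yield. Survival is also something I can influence without altering density, complexes or exposure time.

I would read the pilot as the current yield, with the ceiling still unknown and probably higher. I'm fairly confident of that, though less sure how much is recoverable, because blocking death won't reverse arrest. I'll repeat the same transfection with a pan-caspase inhibitor or vehicle added alongside the complexes, and count absolute live green cells per well at 48 hours. If the count rises, my one check before adopting it will be riboflavin uptake with the transporter plasmid, since rescued cells only help if they still transport.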